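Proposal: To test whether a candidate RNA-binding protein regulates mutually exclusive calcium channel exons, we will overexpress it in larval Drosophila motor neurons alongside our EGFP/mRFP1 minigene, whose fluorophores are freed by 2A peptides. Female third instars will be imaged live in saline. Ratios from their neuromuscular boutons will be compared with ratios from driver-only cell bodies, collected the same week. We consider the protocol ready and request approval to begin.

Review: The controls are matched for timing but are read in another part of the cell. A baseline is valid elsewhere only if the undisturbed signal is the same there. Even when a decision is made in one place, its products may not be represented equally in all the others.

Although splicing is confined to the nucleus, reporters of mutually exclusive exons tilt further toward the dominant exon in larval motor terminals than in cell bodies. The finding is confined to one gene and remains unexplained, but it is directly relevant here. An inactive candidate could appear to promote the dominant exon, and one that promotes the minor exon could appear inactive.

I recommend approval after revision. The applicants cannot rely on 2A release to equalize the ratio along the neuron, and should compare experimental boutons with control boutons, and cell bodies with cell bodies. Both genotypes should also be imaged with a second minigene in which the fluorophores change places. For each genotype and compartment, the calibrated B:A reporter ratio is sqrt(R1 × R2), where R1 is red/green with exon B red and R2 is green/red with B green. Any bouton-to-soma shift in B:A should be tested two-sidedly, with animals as replicates, and described as exon-linked only if its direction survives the exchange.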